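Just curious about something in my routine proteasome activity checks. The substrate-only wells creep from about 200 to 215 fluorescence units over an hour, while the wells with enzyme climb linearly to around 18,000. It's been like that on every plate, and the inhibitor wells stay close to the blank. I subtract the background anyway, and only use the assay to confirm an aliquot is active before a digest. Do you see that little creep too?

That little creep is normal for AMC-type substrates, and nothing is wrong. It usually reflects very slow spontaneous hydrolysis or slight drift as the plate and reader settle in temperature. Your 15 units are less than 0.1% of the enzyme signal, and the linear rise and near-blank inhibitor wells are just what an active aliquot should give.

Keep subtracting the background and carry on with your digests.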